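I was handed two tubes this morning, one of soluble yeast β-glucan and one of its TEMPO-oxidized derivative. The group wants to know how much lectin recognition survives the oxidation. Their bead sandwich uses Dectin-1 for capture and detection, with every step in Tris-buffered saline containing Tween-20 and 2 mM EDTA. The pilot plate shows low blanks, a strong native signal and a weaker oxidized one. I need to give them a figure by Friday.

My most important job is to run full dilution curves side by side in the existing buffer and compare them below saturation. A single concentration could hide much of the difference.

Does the carboxylation call for anything extra? It would with a calcium-dependent lectin such as human mannan-binding lectin. There, the usual 5 mM calcium can overstate what oxidized mannan has lost, despite a vast excess over carboxylate. I would then compare both polymers at 5, 30 and 100 mM to see how much comes back.

But this assay works in EDTA, and Dectin-1 binds glucan without calcium. There is no calcium-dependent binding to rescue, so I have no reason to add that series.

I will make replicate twofold dilutions, subtract the blanks, and choose a signal on the rising part of both curves. The oxidized concentration needed to reach it, divided by the native concentration, is my figure. I will state the buffer and call it relative potency in the sandwich, since capture and detection both contribute.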